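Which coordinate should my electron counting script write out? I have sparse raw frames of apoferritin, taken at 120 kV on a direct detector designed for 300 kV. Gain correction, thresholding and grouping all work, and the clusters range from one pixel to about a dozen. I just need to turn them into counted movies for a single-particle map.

Most people reach for the centre of mass, but keep that for clusters under five pixels. In bigger ones, a weak tail, probably from backscatter, drags it off the entry point, so even the brightest pixel does clearly better. Best of all, give those clusters no single coordinate. Add 1/N to each of their N pixels, which still counts one electron while damping the high-frequency noise from its uncertain position. Detectors may differ, so confirm this ranking by making maps from your large clusters alone, with alignments fixed.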